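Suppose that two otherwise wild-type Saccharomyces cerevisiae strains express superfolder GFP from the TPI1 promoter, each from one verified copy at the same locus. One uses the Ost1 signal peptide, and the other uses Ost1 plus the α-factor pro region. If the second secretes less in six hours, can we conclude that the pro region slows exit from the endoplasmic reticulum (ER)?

Unequal gene dosage, the customary objection, is excluded by the matched integrations. The difficulty is that the output of a whole pathway is being used to judge one step. An addition can accelerate a step that was already fast enough while increasing a later loss.

Here the pro region actually speeds ER exit, through Erv29, although bulk flow probably suffices. Later, Vps10 diverts GFP to the vacuole, and the hybrid is more susceptible, for unknown reasons. The proposed conclusion would be backwards.

This GFP needs the pro region mainly for posttranslational ER entry, so behind cotranslational Ost1 it is best omitted in this host. As laboratories obtain differing results, verify the explanation. Disable Vps10 in both strains and immunoblot cells and medium: secretion should rise roughly eightfold with the hybrid, but only two- to threefold with Ost1 alone. For other proteins, compare both designs with the complete α-factor leader, measuring yield and processing.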